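A cell biologist naturally assumes that cells which crawl through a porous membrane can be counted on its underside. In long assays, however, some let go and sink into the well below. A drug that loosens their grip can therefore seem to do nothing, even though more cells have crossed.

The difficulty is general. When a treatment changes both the amount of something and the share that gets collected, the two changes can cancel.

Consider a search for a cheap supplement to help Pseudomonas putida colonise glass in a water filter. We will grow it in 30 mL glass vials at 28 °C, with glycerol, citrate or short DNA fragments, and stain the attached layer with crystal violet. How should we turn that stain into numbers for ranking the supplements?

A spectrophotometer sees only dye that has been moved into solution, so collection again stands between the quantity and its measurement. The extract corresponds to the membrane's underside, and the emptied vial to the neglected well. The customary solvent, ethanol, can leave behind an amount that depends on the treatment, and short DNA can increase it in some pseudomonad films. A useful supplement could thus tie with the control, with excellent replicates, and be rejected.

Unlike fallen cells, the missing dye must be released before it can be measured. Elute in 5 mL of ethanol for one hour and read at 570 nm. Drain every vial, add 5 mL of 10% acetic acid for another hour, and read against acetic acid. Convert each reading to dye mass with standards made in the matching solvent, report both fractions, and rank the supplements by their sum.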